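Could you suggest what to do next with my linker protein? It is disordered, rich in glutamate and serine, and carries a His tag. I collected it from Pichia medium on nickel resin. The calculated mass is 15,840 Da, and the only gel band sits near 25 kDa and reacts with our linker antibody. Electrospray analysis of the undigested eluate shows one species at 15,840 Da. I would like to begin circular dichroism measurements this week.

Go ahead with the measurements. A slow band from yeast medium can be a fragment when O-linked sugars conceal lost length, and nickel binding would not exclude that. However, your electrospray mass matches the complete, unmodified chain, which accounts for both ends and leaves no room for glycans. Weak SDS binding by an acidic, disordered protein readily explains the gel. Exchange the sample into dilute phosphate buffer, removing the imidazole thoroughly because it absorbs in the far ultraviolet. Determine the concentration, using 15,840 Da for molarity, and collect spectra against a matched blank.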